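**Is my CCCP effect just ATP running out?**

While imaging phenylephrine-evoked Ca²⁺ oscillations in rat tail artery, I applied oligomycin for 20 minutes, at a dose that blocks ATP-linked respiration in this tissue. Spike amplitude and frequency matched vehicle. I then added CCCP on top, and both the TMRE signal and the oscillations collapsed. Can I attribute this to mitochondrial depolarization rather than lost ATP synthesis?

Yes, that is the likely explanation. Trouble arises when oligomycin itself inhibits oscillations, because it can do so through reactive oxygen species. Laboratories differ on this, so anyone seeing such inhibition should measure those species and try a mitochondrial antioxidant.

Your spikes continued unchanged in oligomycin, leaving nothing to rescue. The synthase was also already blocked when CCCP arrived, so it could not drain ATP by running backwards. Calculate inhibition as 1 − after/before for each animal, compare it with vehicle, and report your interpretation as planned.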